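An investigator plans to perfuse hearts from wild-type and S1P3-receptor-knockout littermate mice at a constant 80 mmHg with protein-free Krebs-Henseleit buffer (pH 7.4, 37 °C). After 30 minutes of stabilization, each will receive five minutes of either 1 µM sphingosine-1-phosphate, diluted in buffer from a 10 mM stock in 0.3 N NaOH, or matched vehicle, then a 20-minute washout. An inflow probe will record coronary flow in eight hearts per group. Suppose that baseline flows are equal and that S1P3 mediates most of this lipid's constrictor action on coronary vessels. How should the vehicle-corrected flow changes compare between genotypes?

If your comparison failed despite equal baselines and quiet vehicle runs, the likeliest hidden step would be delivery of the lipid, which vehicle cannot test. Without albumin, some S1P may stick to tubing, while more of what arrives is unbound than in blood. However, S1P needs no carrier to activate its receptors, and 1 µM is well above their nanomolar affinities. You would probably have to lose most of the dose to abolish the response, and both genotypes receive the same preparation. It is also too dilute for appreciable detergent effects. Carrier-free delivery could alter the size of the response and its relevance to blood, but is unlikely to create or reverse a genotype difference.

You can also dismiss the alkali. The 10,000-fold dilution leaves 30 µM NaOH against roughly 25 mM bicarbonate, shifting pH by only about 0.01, and the vehicle matches it.

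At constant pressure, constriction appears as reduced flow. You should therefore see a clear vehicle-corrected fall in wild-type hearts during infusion, probably easing during washout, and a much smaller fall in knockouts. Any residual response could come from other receptors such as S1P2, and the difference between genotypes estimates the S1P3-dependent contribution under these conditions.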